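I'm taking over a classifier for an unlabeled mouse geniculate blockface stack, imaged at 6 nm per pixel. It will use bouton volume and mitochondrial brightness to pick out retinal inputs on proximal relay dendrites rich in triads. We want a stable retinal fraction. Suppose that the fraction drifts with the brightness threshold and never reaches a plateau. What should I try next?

Tuning is tempting, but every setting assumes that one look belongs to one kind of object. Identifying traits are often shared with populations nobody examined when the rule was made, and then no cutoff separates them. I'm reminded of QUMA-1, a dye selective for folded RNA in human cells, which also lights up DNA in malaria parasites. It takes an unrelated test, enzyme digestion, to tell the sources apart.

My second source could be F2 boutons, the interneuron dendritic terminals found in triads. Loosening the threshold would admit more of them and inflate retinal input, while tightening it could discard real retinal boutons and still keep the palest F2s.

Volume and pallor can't establish retinal origin, because F2 boutons can share both. The evidence across labs is mixed, so my next move is to find out whether ours do. I'll drop the size requirement and inspect all pale or ambiguous candidates over their entire surfaces. Those with both incoming and outgoing synapses are F2, as are those I can trace to a dendrite bearing presynaptic sites. I'll record how many there are, then give the putative retinal fraction as two bounds, omitting and including the cases I can't resolve.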